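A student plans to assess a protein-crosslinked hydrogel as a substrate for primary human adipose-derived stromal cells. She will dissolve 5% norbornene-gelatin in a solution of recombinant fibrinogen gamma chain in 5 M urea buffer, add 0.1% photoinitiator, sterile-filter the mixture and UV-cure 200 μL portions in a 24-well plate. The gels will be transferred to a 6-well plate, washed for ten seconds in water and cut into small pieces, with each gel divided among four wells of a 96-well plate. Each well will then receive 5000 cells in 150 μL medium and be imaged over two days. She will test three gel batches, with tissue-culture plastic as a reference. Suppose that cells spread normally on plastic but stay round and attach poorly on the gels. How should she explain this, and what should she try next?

Before she attributes the rounding to the gel surface, consider what else the gel wells receive that the plastic wells don't. The gels are cast in about 5 M urea, and curing does not remove it. A 200 μL gel in a 24-well plate is roughly 1 mm thick, whereas urea diffuses only about 0.1 mm in ten seconds, so most survives the wash.

Each well then gets about 50 μL of gel and 150 μL of medium. With no washing loss, that would equilibrate at 1.25 M urea, so roughly 1 M is realistic. Cells tolerate tens of millimolar, but prolonged exposure to around 1 M is severely damaging. All three batches would share this problem, while the plastic reference would escape it.

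The gel could also be too soft or poorly adhesive, but gelatin carries cell-binding motifs and usually supports these cells. Neither property can be judged with that much urea present.

The likeliest explanation is therefore urea toxicity, and the result says little about the material's suitability. She should soak the cured gels in several millilitres of sterile PBS each, with at least four or five changes over a day or two, then equilibrate them in medium before seeding. Alongside, she should grow cells on plastic in medium conditioned by briefly rinsed or thoroughly washed gels, at the same gel-to-medium ratio, and add a live/dead stain. Damage from only the briefly rinsed gels would confirm a leachable cause. She should adjust stiffness or composition only if viable cells still stay round on washed gels.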